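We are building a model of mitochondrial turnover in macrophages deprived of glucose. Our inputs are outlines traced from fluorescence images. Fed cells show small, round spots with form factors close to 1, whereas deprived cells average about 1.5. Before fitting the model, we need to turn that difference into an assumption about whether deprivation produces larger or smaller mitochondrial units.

Each outline yields F = perimeter²/(4π × area). A circle gives 1. A budding mitochondrion, idealized as touching circles of radii R and r, is traced as one object, giving F = (R + r)²/(R² + r²). With r = R/4, F is about 1.5, matching a rod three times longer than wide. Division and elongation can thus produce identical inputs.

Take the model's direction from size instead. Measure each profile's greatest span in time-matched electron micrographs and compare distributions. Assume fragmentation if profiles shrink, and elongation if they lengthen and tubules are continuous.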